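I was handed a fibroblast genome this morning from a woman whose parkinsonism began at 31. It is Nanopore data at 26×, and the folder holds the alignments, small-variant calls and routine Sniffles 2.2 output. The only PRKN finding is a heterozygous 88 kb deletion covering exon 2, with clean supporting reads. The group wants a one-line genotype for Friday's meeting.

For now, my line is "undetermined". A clean call tells me nothing about her other allele. Beyond 50 kb, Sniffles drops deletions whose middle exceeds about 0.66 of flanking depth, and a true 0.5 can drift that high.

Depth comes first. I'll bin it across PRKN with three megabases on each side, setting bin width from quiet regions, and calculate copies as 2 × local/baseline. I'm looking for further stretches at one, three or four copies.

Then I'll compare a run using `--long-del-coverage 1.5 --long-dup-coverage 1.1` with the original. It could bring back a deletion, though I don't know its false-positive rate and will want junction reads and matching depth edges. I won't count on it, or on NGMLR, for big gains. Those I'll take from depth.

Two variants would need phasing. If reads can't connect them, I'll request optical mapping at over 100× with a molecule N50 above 230 kb. I'll write "single heterozygous deletion" only if every other exon has normal dosage and neither the relaxed nor the small-variant calls offer a credible second hit.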